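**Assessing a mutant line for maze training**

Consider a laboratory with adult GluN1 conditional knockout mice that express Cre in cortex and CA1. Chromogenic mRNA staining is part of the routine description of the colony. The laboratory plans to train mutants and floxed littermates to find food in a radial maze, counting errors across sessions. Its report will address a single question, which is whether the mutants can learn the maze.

The littermate comparison is sufficient. Cellular recordings become necessary when near-normal staining or good memory is used to argue that a Cre-positive region keeps working NMDA receptors, since both can accompany undetectable spontaneous NMDA currents in many CA1 neurons.

This report concerns performance alone, and its answer holds however many cells lack receptors. Train both groups under identical conditions, score them blind, and compare their learning curves with the animal as the unit of analysis. If mutants reach the preset criterion, report that they can learn the maze.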